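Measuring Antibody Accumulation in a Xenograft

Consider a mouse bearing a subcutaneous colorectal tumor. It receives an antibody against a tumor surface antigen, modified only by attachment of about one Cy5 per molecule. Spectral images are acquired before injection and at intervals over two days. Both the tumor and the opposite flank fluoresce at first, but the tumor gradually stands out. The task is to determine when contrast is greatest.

One dye spectrum is sufficient here. A second becomes useful when a quenched probe remains on tissue beside its activated product, because the intact form can emit a shifted glow that is mistaken for activation. This antibody has no quencher and no activation step, so all its fluorescence belongs in the measurement.

Unmix each image into Cy5, the animal's pre-injection autofluorescence, and stage background, using nonnegative weights. Subtract each region's pre-injection dye value, then divide mean tumor signal by mean signal on the opposite flank. Choose the time at which this ratio peaks.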